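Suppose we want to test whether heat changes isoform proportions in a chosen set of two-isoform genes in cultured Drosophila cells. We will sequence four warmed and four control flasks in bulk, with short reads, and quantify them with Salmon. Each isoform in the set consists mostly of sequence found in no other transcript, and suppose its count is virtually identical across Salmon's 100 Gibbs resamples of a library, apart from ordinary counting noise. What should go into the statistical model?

Begin with a transcript of mean count μ. Sampling reads contributes variance μ, and biological differences contribute φμ². Uncertain assignment among isoforms multiplies the sampling term by a quantification overdispersion s, giving approximately

Var(Y) = sμ + φμ².

Set Z = Y/s, with mean m = μ/s. Then

Var(Z) = m + φm²,

which is the familiar mean-variance relation.

This matters when isoforms overlap heavily and s is well above 1. Even then, the algebra doesn't promise a better test. In simulations, division controls DEXSeq's gene-level false discovery rate, does little for DRIMSeq and hurts satuRn's rankings. The starting choice there is edgeR diffSplice on divided counts, checked on matching simulated reads because laboratories obtain differing results.

Our resamples, however, vary only by counting noise. That means s is close to 1 for every tested transcript, as catchSalmon's Overdispersion column will display. Substituting gives Z ≈ Y, so division would barely alter either the values or which transcripts pass the filter. We therefore take the raw estimated counts, filter and normalize them, and run glmQLFit and diffSplice.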